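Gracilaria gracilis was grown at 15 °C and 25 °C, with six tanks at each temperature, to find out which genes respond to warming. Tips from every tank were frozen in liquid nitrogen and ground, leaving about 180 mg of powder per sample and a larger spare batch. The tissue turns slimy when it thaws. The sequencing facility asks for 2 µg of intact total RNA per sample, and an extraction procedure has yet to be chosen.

Recovered RNA is what the tissue held, minus losses to interfering compounds, RNases and handling. CTAB with lithium chloride reduces the first loss at the cost of lengthy handling and precipitation. That trade pays in brown seaweeds, whose phenolics and alginate probably defeat columns. Agar-producing reds carry fewer such compounds despite their slime, so speed should win. Expect guanidine lysis and a silica column to recover roughly four or more times as much RNA, generally more intact.

Vortex frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Centrifuge for five minutes at 15,000 g at room temperature. Mix the supernatant with an equal volume of absolute ethanol and load a silica RNA column. Spin for one minute at 8,000 g, likewise after each wash: 400 µL of 3 M sodium acetate once, then 500 µL of 70% ethanol twice. Spin dry for five minutes at 13,000 g, elute in 20 µL of water and treat with DNase.

Evidence covers few species, so first pilot spare powder in triplicate, seeking a 28S/18S ratio of at least 1.0.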